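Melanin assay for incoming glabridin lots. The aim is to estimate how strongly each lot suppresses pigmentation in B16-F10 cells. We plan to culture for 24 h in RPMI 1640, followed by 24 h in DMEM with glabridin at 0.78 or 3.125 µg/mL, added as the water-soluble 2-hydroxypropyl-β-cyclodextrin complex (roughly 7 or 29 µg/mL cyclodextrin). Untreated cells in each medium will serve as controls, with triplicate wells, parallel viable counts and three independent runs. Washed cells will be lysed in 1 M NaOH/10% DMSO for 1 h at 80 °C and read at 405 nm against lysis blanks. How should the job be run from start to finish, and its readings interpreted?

Let's follow the pigment first. RPMI contains relatively little tyrosine and keeps B16-F10 cells pale, while DMEM supplies more and promotes melanisation. Adding glabridin at the switch therefore tests suppression of new pigment. Untreated DMEM cells are our reference, and RPMI cells show how much induction occurred.

Could the carrier mislead us? Cyclodextrin extracts membrane cholesterol at millimolar concentrations, but our top dose is only about 20 µM, so an appreciable effect is unlikely. Could fewer cells masquerade as less pigmentation? They could, but our doses are only about 2.4 and 9.6 µM glabridin, and the parallel counts let us detect and correct for modest growth differences. Finally, is 24 hours enough? Induction need only stand clearly above well-to-well scatter. That is a reasonable expectation with this switch, and our two medium controls test it in every run.

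We seed equal numbers at a consistent passage, allowing room for 48 hours of growth. After 24 hours in RPMI, we switch to DMEM with or without each lot, dosing by glabridin content and giving the RPMI controls fresh RPMI. Ideally we include a retained, accepted lot. After another 24 hours, we note any darkening of the medium, count the parallel wells and wash the assay cells thoroughly to remove phenol red and serum. We lyse in equal volumes of NaOH/DMSO in sealed tubes at 80 °C for an hour, check that the pigment has dissolved, cool and read at 405 nm.

We then subtract the lysis blank, divide by viable cell number and calculate suppression as 100 × (1 − treated/DMEM control). An active lot should reduce melanin per cell, more strongly at 3.125 µg/mL, with counts largely preserved. We repeat runs lacking clear induction and treat substantial cell loss as toxicity. The plan supports comparing lots by suppression of cell-associated melanin at these two doses, though it will not give an IC50.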